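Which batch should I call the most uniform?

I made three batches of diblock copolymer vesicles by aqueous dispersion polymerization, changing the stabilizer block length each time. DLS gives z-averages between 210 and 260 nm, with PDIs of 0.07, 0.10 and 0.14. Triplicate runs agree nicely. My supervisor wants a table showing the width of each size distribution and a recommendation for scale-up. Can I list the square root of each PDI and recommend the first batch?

Those readings establish neither the widths nor the winner. PDI comes from slight curvature in an intensity-weighted decay, so it responds to aggregates while largely overlooking small particles. Your 0.07 batch could be the broadest. Triplicates show only precision, and √PDI can err in either direction, so no fixed correction rescues it.

First, examine all three by transmission electron microscopy (TEM) for a wide size range or small spheres, which scattering can miss.

Then collect small-angle X-ray scattering (SAXS) at about 1% w/w, reaching below q ≈ π/R, where R is the radius to the middle of the membrane. Fit a vesicle model with separate Gaussian distributions for radius and membrane thickness. Fix the stabilizer's radius of gyration at √(contour length × Kuhn length/6), and account for instrumental smearing.

Tabulate σR/R, the radius standard deviation over its mean, and choose on that basis. As a rough guide, 15% is relatively narrow and 30% is broad.

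If the table is due sooner, give z-average and PDI, and state that uniformity and ranking remain unestablished.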